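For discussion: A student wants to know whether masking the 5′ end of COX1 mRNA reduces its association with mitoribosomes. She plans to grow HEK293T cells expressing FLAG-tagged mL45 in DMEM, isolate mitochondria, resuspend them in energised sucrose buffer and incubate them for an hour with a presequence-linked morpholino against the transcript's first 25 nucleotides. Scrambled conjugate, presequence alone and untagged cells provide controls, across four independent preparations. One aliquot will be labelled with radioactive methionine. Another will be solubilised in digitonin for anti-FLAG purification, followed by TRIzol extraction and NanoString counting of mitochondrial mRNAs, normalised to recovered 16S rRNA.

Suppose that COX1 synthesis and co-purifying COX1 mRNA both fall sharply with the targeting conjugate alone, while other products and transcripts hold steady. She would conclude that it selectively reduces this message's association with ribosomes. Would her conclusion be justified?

NanoString counts RNA molecules that can hybridise to its probes, so a lower COX1 count could reflect poorer ribosome recovery, obstructed detection or less message on the ribosomes. Recovery is well covered. Both mL45 and 16S rRNA belong to the large subunit, making that the appropriate denominator, and untagged cells reveal background binding. A general loss of ribosomes or their disruption in digitonin would also lower the other messages.

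Could the morpholino hide COX1 from the probes? It would have to follow the RNA through TRIzol extraction and occupy the probe site during hybridisation. It covers only the first 25 nucleotides of a message roughly 1,500 long, whereas probe pairs ordinarily recognise an internal stretch of about 100. That makes interference unlikely. Methionine labelling also involves no hybridisation, so a counting artefact alone would leave COX1 synthesis unchanged.

The presequence might disturb membrane potential or import, but the scrambled conjugate and presequence controls test that, and continued synthesis of the other products shows that the mitochondria remain functional. An hour in isolated organelles also excludes a nuclear response. Loss of the transcript itself deserves more thought, since total COX1 RNA is not reported. Morpholinos do not recruit RNase H, so direct cleavage is not expected. Secondary decay of an unengaged message remains possible, but would still leave less COX1 RNA on ribosomes. She does not claim that the displaced message stays intact or that a particular initiation step is blocked. Finally, if the conjugate merely stalled translation while leaving the message attached, synthesis would fall while co-purifying RNA held steady, which is not the supposed result.

I think her conclusion would be justified, and I am reasonably confident that the risk of an artefact producing this selective pattern in two physically different assays is low. She should go ahead as planned and report that the targeting conjugate selectively reduces the COX1 message associated with mitoribosomes under these conditions.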